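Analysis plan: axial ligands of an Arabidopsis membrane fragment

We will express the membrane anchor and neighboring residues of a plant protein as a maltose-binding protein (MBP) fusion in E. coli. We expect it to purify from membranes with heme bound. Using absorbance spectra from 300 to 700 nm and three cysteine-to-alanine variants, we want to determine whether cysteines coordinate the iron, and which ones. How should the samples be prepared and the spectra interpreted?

We will assign ligands only after comparing two purifications of the wild type. An MBP fusion of human transferrin receptor residues 1–100 shows the split Soret band of two thiolates, near 370 and 450 nm, in Triton X-100, but mainly one band near 385 nm in dodecyl maltoside (DDM) at twice the percentage. Some other fragments keep their split bands in both. For our plant protein, missing a site through a single purification is therefore a risk to check.

Preparation. We will halve one membrane batch and process the halves in parallel. One will be solubilized in 1% Triton and handled thereafter in 0.1%. The other will receive 2% DDM and then 0.2%. The Triton will be fresh and stored dark at 4 °C, because peroxides alter heme spectra. Samples will contain no imidazole, which displaces cysteine ligands and could erase the split in both halves.

Primary comparison. We will scan each sample against its own buffer and compare band shapes. If they agree, we will continue with the more convenient recipe.

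Follow-up of a disagreement. We will repeat both purifications and add a portion in 1% DDM followed by 0.1%. A difference from Triton at both DDM levels will point to detergent type. A difference only at the higher level will point to concentration, and one that fails to recur will point to the preparation.

Assignment and reporting. Our conclusions will apply to the purified fusion, since these spectra cannot establish coordination in plant membranes. Loss of a wild-type split band in a variant will support that cysteine as a ligand. If only one recipe reproducibly gives the split, we will purify wild type and all three variants side by side with that recipe, retaining its detergent and both concentrations, and report both wild-type spectra.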